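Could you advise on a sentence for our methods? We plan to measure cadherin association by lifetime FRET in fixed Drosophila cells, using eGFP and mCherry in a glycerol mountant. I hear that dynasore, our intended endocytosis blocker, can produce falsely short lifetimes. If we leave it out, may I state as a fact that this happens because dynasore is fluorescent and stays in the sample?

State the effect as fact, but give that cause as likely. An impurity or something formed during processing could also supply the light. Say where the effect is known, too, since your cells, acceptor and mountant differ.

You could write: "We avoided dynasore because, in fixed, Mowiol-mounted rat MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP, treatment adds fluorescence in both channels and reduces the apparent donor lifetime to about a third, probably because the drug fluoresces and persists through processing."

For the experiment, I would suppress dynamin genetically and confirm that cadherin internalisation stops. Should you want any drug, prepare wells with no cells, untransfected cells and eGFP-only cells, each with compound or vehicle. Measure lifetime and raw intensity in both colours before fixing and once in your mountant. Added light or a shortened donor lifetime warns that ordinary analysis could report false FRET. Even a glowing blank would not identify the emitting molecule.

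Go with the genetic block, and keep "probably" in your sentence.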